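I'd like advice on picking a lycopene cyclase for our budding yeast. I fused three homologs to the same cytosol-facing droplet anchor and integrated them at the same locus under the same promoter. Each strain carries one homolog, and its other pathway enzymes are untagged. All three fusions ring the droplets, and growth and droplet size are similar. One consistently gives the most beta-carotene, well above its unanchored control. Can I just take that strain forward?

Yes, you can. Droplet targeting becomes harder to interpret when several engineered proteins are anchored in the same cell. They appear to compete for surface, so a useful fusion can look poor in company. Your three fusions are in separate strains and cannot crowd one another. Read the titers as an ordinary ranking of the constructs.

Regrow independent transformants of the winner alongside its unanchored control in the medium you intend to use. Harvest them together, extract under dim light, and quantify beta-carotene by HPLC against a standard so that leftover lycopene does not inflate the reading. Report both titer and content per gram of dry cells. If the advantage holds, verify the integration, freeze stocks and move up in culture volume. Describe it as your best construct, since expression and catalytic activity both contribute.

Surface competition would only need attention if you later anchored a second enzyme. Experience with that is mixed across labs, so you would check the new strain directly against this one.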